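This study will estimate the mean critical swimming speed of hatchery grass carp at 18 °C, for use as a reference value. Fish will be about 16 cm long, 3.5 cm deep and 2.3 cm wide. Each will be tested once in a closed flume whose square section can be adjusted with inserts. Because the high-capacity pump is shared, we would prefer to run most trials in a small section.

The reference estimate will come from a section in which fish block about 2% of the area. We will not rely on the customary 10% limit or on tail clearance, because critical speed in such carp is nearly a quarter lower at 9% than at 2%. Bell–Terhune correction offsets only about a fifth of this difference.

Body area, calculated as π × depth × width / 4, is about 6.3 cm². Division by 0.02 leads to an 18 cm square, which will have straightened, even flow. The candidate compact section will be 12 cm square, about 4.4%, a cautious but unproven choice. Both will be 96 cm long and separately calibrated.

Size-matched fish will be randomised between sections under identical temperature and protocol. Before testing, we will specify the smallest difference that matters. We will then estimate the difference in mean corrected speed with a 95% confidence interval, without attributing it to a mechanism.

If the interval excludes a difference that large, the remaining trials will use the compact section with correction. If it is inconclusive, we will add fish. If the compact section is clearly slower, only the 18 cm section will supply the reported value.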